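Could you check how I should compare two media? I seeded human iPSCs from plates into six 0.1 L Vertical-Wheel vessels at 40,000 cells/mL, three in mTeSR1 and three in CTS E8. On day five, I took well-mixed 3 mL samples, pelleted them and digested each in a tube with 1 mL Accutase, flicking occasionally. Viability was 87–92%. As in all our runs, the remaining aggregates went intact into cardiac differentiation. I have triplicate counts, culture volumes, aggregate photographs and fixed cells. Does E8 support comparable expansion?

Counts like yours come from a representative portion of the culture, broken up gently so that a counter can see individual cells. They estimate what grew in the vessel.

A medium change can make yields misleading when aggregates are stirred in enzyme at low volume and high speed. Many cells may then disappear while the survivors show good viability. Your samples were digested without stirring, and your bulk aggregates move on intact, so your process has no such step. The ordinary growth comparison is appropriate.

1. Average the three viable counts for each sample. If you counted directly from the 1 mL digest, divide by three to get cells per milliliter of culture. Correct for any further dilution from quenching or staining.
2. Multiply that density by the culture volume at sampling. Divide by the number of viable cells seeded to get fold expansion. For a 100 mL starting volume, your denominator is four million.
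3. Plot fold expansion and viability for all six vessels. Each vessel is one replicate, since repeated counts only describe counting precision.
4. Decide how much reduction in growth your process could tolerate. Report the difference between media with a confidence interval, and see whether it excludes a reduction that large. With three vessels per medium, it may be too wide to tell.
5. Compare aggregate size and shape in the photographs, and stain the fixed cells for your usual pluripotency markers.
6. When differentiation ends, apply your normal criteria for cardiomyocyte yield and purity. Repeat the comparison from an independent set of plates before committing.

If expansion is within your tolerance and the cells meet those criteria, you can adopt E8 for this process. You can start the growth calculation today with the counts you have.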